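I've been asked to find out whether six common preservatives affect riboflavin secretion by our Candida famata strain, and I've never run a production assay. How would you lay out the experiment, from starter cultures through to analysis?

Use small shake flasks and measure both riboflavin and biomass, so you can distinguish altered secretion from poorer growth.

1. Run an untreated pilot, sampling daily for five days, and choose a harvest time while riboflavin is still rising. Use a defined, low-iron medium without riboflavin, since iron represses production in many strains.

2. Grow overnight starters from separate colonies, wash them, and inoculate 20 mL in 100 mL flasks at OD600 0.1. Shake in the dark at 28 °C and 200 rpm.

3. Find each preservative's inhibitory concentration with twofold dilutions, then test a half, a quarter and an eighth of it. Buffer all cultures alike, around pH 5 for sorbate or benzoate, whose activity depends on pH.

4. Include untreated, solvent and cell-free preservative controls, and repeat on three separate days.

5. At harvest, record OD and pH, centrifuge, and read the supernatant at 445 nm against fresh standards of about 1 to 25 mg/L in medium. For weak producers, use fluorescence at 450 nm excitation and 525 nm emission, spiking samples to check for quenching. Keep everything under foil, because light destroys riboflavin.

6. Analyze log riboflavin per OD by ANOVA with day as a block, followed by Dunnett's test, and report growth and raw titer alongside it.

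Confirm any hits with a time course, since delayed growth can look like reduced secretion.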